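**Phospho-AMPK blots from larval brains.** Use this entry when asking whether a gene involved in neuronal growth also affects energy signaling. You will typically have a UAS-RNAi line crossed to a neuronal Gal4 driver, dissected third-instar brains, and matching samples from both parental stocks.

1. Cross your driver to a matched GFP hairpin too. Even targetless neuronal hairpins can double or triple adult head phospho-AMPK, which parental controls and a second hairpin cannot rule out.
2. Rear and blot all genotypes together, so that their normalized signals are comparable.
3. Divide the GFP hairpin signal by driver-only. Evidence is sparse and larvae are untested, so this checks for the artifact in your material.
4. Report knockdown divided by GFP hairpin, with a confidence interval, because this contrast accounts for hairpin expression.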